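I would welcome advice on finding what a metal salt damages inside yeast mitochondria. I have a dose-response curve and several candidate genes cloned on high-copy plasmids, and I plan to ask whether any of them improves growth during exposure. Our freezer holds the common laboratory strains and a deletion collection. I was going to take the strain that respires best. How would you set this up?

Start with a host whose mitochondria are mildly compromised, because a robust one may gain nothing from extra target protein. Added ferredoxin protects Hap1-defective BY4741 against copper, but that benefit disappears with working HAP1, as in W303. Keep antioxidant defenses intact, since removing them can cancel protection or make the plasmid harmful.

This is established only for ferredoxin and copper, so pilot your likeliest candidate against empty vector in both backgrounds. In the robust strain, also test a partial loss-of-function allele at a barely inhibitory dose. It can expose a target that extra copies miss.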